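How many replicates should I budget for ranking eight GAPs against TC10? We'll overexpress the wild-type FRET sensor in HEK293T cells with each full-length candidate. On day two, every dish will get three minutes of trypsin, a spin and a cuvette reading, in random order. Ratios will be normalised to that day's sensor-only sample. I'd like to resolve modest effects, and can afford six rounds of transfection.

Before counting rounds, notice that every sample is processed alive immediately before measurement. Cells can change during processing, and because they do so each time, replicates may agree while all being misleading. Yeast lacking the sugar trehalose, for instance, die in the saline used to dilute them for counting, probably from osmotic shock, and extra plates just repeat the undercount.

Your shared step is the harvest, and what it removes is the activity that the GAPs are supposed to reduce. Normalised values would cluster around one, and you would mostly be ranking noise.

The TC10 sensor is close to fully active in attached HEK293T cells, but trypsinization is enough to bring it to baseline. That makes a good starting point for ranking GEFs. For GAPs, switch to intact monolayers in a bottom-reading plate reader. Spend your first round confirming that sensor alone sits near an active mutant, well above an inactive one, and falls with p50RhoGAP. Then run at least three independent transfections, averaging several positions per well, and use the remaining two if candidates are close.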